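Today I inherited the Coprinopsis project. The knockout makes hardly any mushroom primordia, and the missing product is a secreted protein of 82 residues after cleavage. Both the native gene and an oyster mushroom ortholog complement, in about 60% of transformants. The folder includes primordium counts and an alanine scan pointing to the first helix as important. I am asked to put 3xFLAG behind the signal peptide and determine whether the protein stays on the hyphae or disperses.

Complementation tells me that two proteins share a function, but it does not tell me that either can carry a tag. The same insertion might leave one working and the other dead, even with both in the right place. Here I would be adding about 22 mostly charged residues beside an important helix, so I need a plan that survives getting no activity.

I will make the requested fusion, a single Strep version, a C-terminal version and the FLAG-tagged oyster protein. I have no grounds to think orthologs are generally more tolerant. This one simply gives me another chance.

For each, ln(0.05)/ln(1 − 0.6) rounds up to four transformants, enough for a 95% chance of a rescuer if activity is unchanged. I will count primordia against wild type, knockout and untagged complement. Several transformants secreting full-length protein without rescue will send me back to cloning.

If only the oyster fusion works, I will maintain it and image it as an acknowledged surrogate. I also need an antibody to locate untagged native protein in fractionated cultures, with compartment markers and a breakage control.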